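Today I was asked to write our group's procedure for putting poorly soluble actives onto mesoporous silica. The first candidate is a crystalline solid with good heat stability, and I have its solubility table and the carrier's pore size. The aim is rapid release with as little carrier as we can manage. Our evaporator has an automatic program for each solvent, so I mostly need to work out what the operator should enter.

Those programs pull vacuum immediately, which keeps the liquid cool and can leave crystals that slow release. I want it hot, since that probably keeps the drug dissolved until it is adsorbed. I'll specify vented evaporation at the solvent's atmospheric boiling point until no liquid remains, followed by 30 minutes below 10 mbar. Extra carrier comes into consideration only after that. I'm extrapolating from fenofibrate on one silica, so each new active also gets a 40 °C vacuum batch for a non-sink release comparison.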